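Dear student,

Antibodies against 9-O-acetyl-GD3 are meant to locate a sugar-bearing lipid. You might expect them to find nothing on a protein blot, yet some leukaemia extracts give many bands. Proteins probably carry similar sugar tips, which come through electrophoresis and transfer still recognisable.

Likewise, formalin looks ruinous for a loose bacterial capsule bearing amino groups, since it reacts with them. Yet antiserum can stain fixed cells better than live ones, probably because the capsule is tied in place. In both cases, the small feature being detected outlasts rough handling. Now to your plan.

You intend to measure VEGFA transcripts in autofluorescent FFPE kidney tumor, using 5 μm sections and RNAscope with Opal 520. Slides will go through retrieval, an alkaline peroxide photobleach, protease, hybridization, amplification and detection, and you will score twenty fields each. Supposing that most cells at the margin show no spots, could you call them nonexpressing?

Your order shelters the detection reagents from a harsh bath by letting the target take it first. But whatever carries a signal may need less shelter than we imagine. Your counterpart to the sugar tips and the anchored capsule is the amplification tree built on each transcript, which survives bleaching well enough to give countable spots.

The analogy cannot tell you that the early bleach itself impairs staining, but it does, probably because alkali degrades RNA before probes bind. Your blank cells could therefore be expressing VEGFA.

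Move the bleach to after AMP3 and before the first HRP reagent and fluorophore. Use fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS for 30 minutes on a white lightbox, then rinse thoroughly in sterile deionized water and wash buffer. This isn't proven lossless, so first run positive PPIB and negative dapB probes on adjacent sections, bleached and unbleached. Score the margin only if background falls, PPIB counts hold and dapB stays blank.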